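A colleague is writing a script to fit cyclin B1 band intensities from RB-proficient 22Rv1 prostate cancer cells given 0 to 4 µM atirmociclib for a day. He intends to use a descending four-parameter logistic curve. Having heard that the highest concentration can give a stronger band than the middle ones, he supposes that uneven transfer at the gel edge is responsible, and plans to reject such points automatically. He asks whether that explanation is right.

Each band averages protein over a population whose cell-cycle makeup can change with dose. In such cells, several proliferation markers really do recover partly at 4 µM. Inhibition of additional CDKs, enriching for G2/M cells, is a plausible but unproven reason, and recovery also occurs without clear enrichment. A descending fit would conceal it. He should compare triplicates across doses alongside DNA profiles, with RB-deficient and AU2-94 controls. Remove the rejection rule, let the curve turn upward, and base CDK4 conclusions on lower doses showing suppression with G1 arrest.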